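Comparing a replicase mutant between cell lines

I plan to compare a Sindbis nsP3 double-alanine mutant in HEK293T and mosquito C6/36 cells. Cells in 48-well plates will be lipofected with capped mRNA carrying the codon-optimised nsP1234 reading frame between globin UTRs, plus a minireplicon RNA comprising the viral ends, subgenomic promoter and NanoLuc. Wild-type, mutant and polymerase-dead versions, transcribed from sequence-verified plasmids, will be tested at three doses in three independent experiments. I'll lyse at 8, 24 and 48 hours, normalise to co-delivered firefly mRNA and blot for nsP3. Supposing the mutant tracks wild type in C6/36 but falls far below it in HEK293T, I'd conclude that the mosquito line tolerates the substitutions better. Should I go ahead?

Several differences between these lines are already accounted for. Codon optimisation, globin UTRs and lipofection may all favour the human cells, but mutant and wild type share those features, so comparing them within each line should largely cancel the effect. The polymerase-dead control measures NanoLuc made without replication, and your doses and time points should expose a plateau that lets a weak mutant appear to keep up. Reversion is unlikely to matter because the replicase mRNA is not designed to be amplified.

C6/36 cells also have defective Dicer-2 antiviral silencing. That limits extrapolation to mosquitoes, but your conclusion concerns only the cell line, so it needs no extra experiment.

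What the plan does not mention is temperature. C6/36 cells are normally kept at about 28°C and HEK293T at 37°C, so under standard conditions you would change host and temperature together. Alanine substitutions can remove stabilising contacts, leaving a protein that folds or assembles adequately when cool but fails when warm. A temperature-sensitive nsP3 would give exactly your predicted pattern without any difference in host tolerance. Normalising to wild type would not correct this, because the sensitivity belongs to the mutant. Firefly reports only delivery and translation, and a normal nsP3 band would not show that the protein forms working replication complexes.

I am fairly confident this is a real risk to the interpretation, though I cannot predict whether your mutant is affected. Go ahead with one addition: run the same constructs in HEK293T at 28°C from transfection onwards, alongside the 37°C plates. The cells should tolerate this for 48 hours, and wild type at the same temperature will control for slower expression. If the mutant recovers, temperature sensitivity is the likelier explanation. If it remains far below wild type while tracking it in C6/36 at 28°C, your conclusion is well supported.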